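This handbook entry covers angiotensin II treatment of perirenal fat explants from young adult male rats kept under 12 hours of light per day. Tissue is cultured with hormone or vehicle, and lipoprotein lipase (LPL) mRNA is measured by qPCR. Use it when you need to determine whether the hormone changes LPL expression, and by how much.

1. **Begin euthanasia six hours after lights-on, and record each time.** Even fed rats can yield unresponsive fat at lights-on or mid-dark, probably because the signal carrier phospholipase C β4 (PLCβ4) is low. Mid-morning remains unvalidated.
2. **Provide chow and water throughout.** Fasting lowers PLCβ4 and can abolish suppression.
3. **Dissect promptly, separate depots, and freeze a piece.** Inguinal fat responds in the opposite direction, and frozen tissue permits troubleshooting.
4. **Give each rat's explants vehicle or 1 µM hormone for 12-24 hours.** Pairing controls for donor differences. Standardize preincubation, since responsiveness may drift.
5. **Report 2^(−ΔΔCt).** Subtract reference Ct from LPL Ct to correct for input, then subtract the vehicle value from the treated value to obtain ΔΔCt.
6. **Investigate negative results.** Check timing, feeding and PLCβ4 protein. Try 10-100 nM phorbol myristate acetate, which acts downstream of PLCβ4.
7. **Pilot lights-on against six-hour collection before large experiments.** Compare ΔΔCt directly, because this window rests on sparse evidence and may differ in females, other depots or other species.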